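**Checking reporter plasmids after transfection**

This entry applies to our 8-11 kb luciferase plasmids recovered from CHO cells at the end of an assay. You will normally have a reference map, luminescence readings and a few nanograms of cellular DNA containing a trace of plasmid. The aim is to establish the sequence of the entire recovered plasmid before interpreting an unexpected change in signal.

Most people first try adjacent outward primers, but these mask about 50 bases with their own sequence.

1. Design nonoverlapping, inward-facing primers with 5′ ends about 130 bp apart. Going around the circle and through this span again copies both sites internally.
2. Use PrimeSTAR GXL, because it makes that long product almost as readily as an outward product, despite the short competitor. Other enzymes have not been compared.
3. Mix GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM each primer and 1 ng DNA per 10 µL. Sub-picogram plasmid can suffice.
4. Denature at 98°C for 30 seconds, then cycle 30 times through 98°C (10 seconds), 60°C (15 seconds) and 68°C (2 minutes).
5. Purify the slower of the two bands on 0.7% agarose, since it holds the whole plasmid.
6. Sequence, assemble, trim terminal primers and merge the ends. Call primer sites from reads passing their 5′ ends, which identifies internal copies.
7. Verify mixed calls there separately, because mismatch recovery is untested and short products might contribute primer sequence.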